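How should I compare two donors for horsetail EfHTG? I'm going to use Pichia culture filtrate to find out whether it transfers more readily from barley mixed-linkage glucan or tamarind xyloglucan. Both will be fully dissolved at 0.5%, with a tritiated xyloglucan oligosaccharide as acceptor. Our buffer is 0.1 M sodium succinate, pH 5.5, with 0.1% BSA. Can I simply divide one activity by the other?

Match the two reactions in everything except the donor, and then yes, divide. Use the same filtrate batch, enzyme volume and amount of acceptor, ideally from one master mix.

Your buffer is fine. The BSA level becomes an issue when one of the donors is insoluble cellulose, such as filter paper. There, EfHTG gives much less activity in 0.1% BSA than at percent levels, which pulls down a cellulose-to-soluble ratio. Both of your donors are in solution, and activity on each changes little with extra BSA, so you have no reason to add a BSA comparison.

Set up 20 µl reactions in triplicate, each with 0.4–1.0 kBq of acceptor, and include heat-inactivated enzyme blanks for each donor. Incubate for 24 hours at 20 °C, remove the unreacted acceptor and count the labelled polymer. Subtract each donor's blank from its mean, then divide the mixed-linkage glucan value by the xyloglucan value.

A ratio clearly above one means more transfer from mixed-linkage glucan under these conditions. Go ahead with your existing recipe.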